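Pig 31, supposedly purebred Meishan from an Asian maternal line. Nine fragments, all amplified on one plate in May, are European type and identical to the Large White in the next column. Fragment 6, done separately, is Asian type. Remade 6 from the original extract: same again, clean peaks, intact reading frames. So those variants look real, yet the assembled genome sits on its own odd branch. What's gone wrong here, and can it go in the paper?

The assembly is almost certainly a chimera of two pigs, and it can't go in the paper as it stands. Fragment 6 is probably the only part that belongs to pig 31, since it has twice given the expected Asian type. The other nine most likely came from the neighbouring Large White, through a pipetting error, carryover or mislabelling on the May plate. Joining Asian and European sequence would produce that odd branch.

You have so far retested the fragment that was right. Reamplify two or three of the other nine from the original extract, choosing ones that distinguish the lineages, with fresh reagents, a blank and no Large White DNA on the bench. If they come back Asian, redo all nine and discard the May reads for this pig.

If they remain European, re-extract from tissue and verify the animal's identity and pedigree. Only then would I suspect that fragment 6 is a nuclear copy, which can have intact reading frames, and test it with different primers or a long PCR spanning it.

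Check the rest of the May plate too, particularly for identical neighbours, as a column error may have affected other animals. Pig 31 can go in once its overlaps agree and all ten fragments support the same lineage. Otherwise, leave it out and rerun the tree.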